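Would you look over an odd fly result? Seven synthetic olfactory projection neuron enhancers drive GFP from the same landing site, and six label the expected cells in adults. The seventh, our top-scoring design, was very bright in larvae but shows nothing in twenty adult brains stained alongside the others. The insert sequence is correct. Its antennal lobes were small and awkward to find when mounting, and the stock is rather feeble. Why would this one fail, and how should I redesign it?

My best bet is that the enhancer works too well and is killing the neurons. Very bright larvae, small antennal lobes and a feeble stock suggest toxic GFP levels, leaving no cells to label in adults. Alternatively, the enhancer may switch off at metamorphosis, with a background mutation explaining the poor health.

Before redesigning, check whether the cells are there, since a correct insert and six working sister lines can't tell you that. Cross in an independent marker, such as GH146-QF driving QUAS-mtdTomato, then count projection neurons and measure the lobes with nc82 against a working line. Normal numbers without GFP point to the enhancer switching off. If the marker is missing too, score the line as inconclusive rather than inactive. That would fit toxicity, but the neurons could also have changed identity, and you'd need an independent transformant to tie the defect to the construct. For timing, stain late larvae and pupae at about 24 and 48 hours for GFP and cleaved Dcp-1. Also look at outcrossed heterozygotes, since healthy lobes with GFP at one copy would give you a usable reporter straight away.

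If it is toxicity, lower the output by using fewer or weaker activator sites, dropping any translational enhancers, or using destabilised GFP. Test two or three strengths at the same landing site, and favour specificity over maximum activity in your scoring, since your model may be rewarding harmful levels.

If the neurons survive and look normal, add motifs for factors that persist in adult projection neurons, guided by your six successes. If the defects turn out to be background, use an independent transformant or backcross.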